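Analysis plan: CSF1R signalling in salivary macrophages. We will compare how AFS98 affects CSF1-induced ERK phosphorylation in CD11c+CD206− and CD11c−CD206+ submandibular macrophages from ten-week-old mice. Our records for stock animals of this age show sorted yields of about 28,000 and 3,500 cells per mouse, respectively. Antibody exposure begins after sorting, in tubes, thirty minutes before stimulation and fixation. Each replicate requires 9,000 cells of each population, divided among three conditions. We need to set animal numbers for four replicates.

Calculate the pool size directly from the recorded untreated yields. Those yields would be unsafe if mice received AFS98 for several days before harvest. Such dosing removes most CD11c+ cells, while its effect on CD206+ cells varies between labs and must be checked in a pilot that counts each population. Here the cells first meet the antibody after they have been collected, so it cannot alter how many the gland supplies. No allowance for depletion or dosing pilot is needed.

1. Apply a safety factor of 1.5 for ordinary variation and handling losses. This raises the target from 9,000 to 13,500 cells of each population per replicate.

2. Divide the target by each yield and round up. For CD11c+ cells, 13,500 ÷ 28,000 requires one mouse. For CD206+ cells, 13,500 ÷ 3,500 requires four.

3. Take the larger figure. Four independent pools of four mice require sixteen animals. Every pool supplies its own controls, so no separate control mice are required.

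4. Digest and sort with the protocol and gates used for the existing records. Compare the first pool's counts with the expected yields as a routine check on the preparation.

5. Split each population into three tubes of at least 3,000 cells. Assign these to isotype without CSF1, isotype with CSF1, and AFS98 with CSF1. Keep incubation and fixation times identical.

6. Measure median phospho-ERK fluorescence in single cells that were viable at fixation. Subtract the unstimulated value from both stimulated values within each pool and population.

7. Calculate the paired difference between the AFS98 and isotype responses, treating the pool as the experimental unit. Report all four differences for each population, with their mean and confidence interval.

The conclusions will concern acute signalling in isolated cells and will not extend to survival in a treated animal.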